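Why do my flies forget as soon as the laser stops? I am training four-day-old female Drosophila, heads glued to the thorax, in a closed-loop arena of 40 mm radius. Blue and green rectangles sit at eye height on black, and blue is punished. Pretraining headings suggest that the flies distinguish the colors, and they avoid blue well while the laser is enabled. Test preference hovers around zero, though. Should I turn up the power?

Leave the laser alone for now and raise your rectangles. On a black background, color memory tends to be strongest about 20° above the eye's equator and can be absent at eye height or lower. Nobody knows the mechanism. Discrimination and heat avoidance survive at the poor positions, which is why your setup looks healthy.

In your arena, put the bottom edges about 7 mm above the eye and the top edges about 23 mm above it. Those are 40 × tan(10°) and 40 × tan(30°). Use four rectangles of alternating color, 40° wide and 90° apart.

Then inspect your mounting through a scaled eyepiece, with the holder angled as in the arena, and get the heads level. A fly pitched up 20° sees your newly raised frontal rectangle at its equator again. Tipping heads down is only a partial shortcut, because side images hardly shift.

Your strain may prefer another height, so give separate groups elevations from −20° to +30°, 10° apart. Compare laser-off values of (safe time − punished time)/total time using Kruskal-Wallis, and repeat the best setting with another cohort.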